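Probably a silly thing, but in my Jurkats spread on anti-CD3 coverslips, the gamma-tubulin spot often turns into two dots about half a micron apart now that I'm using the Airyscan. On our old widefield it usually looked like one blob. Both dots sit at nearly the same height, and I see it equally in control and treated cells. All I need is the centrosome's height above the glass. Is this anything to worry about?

No, that's normal. You're almost certainly resolving the two centrioles, each with its own gamma-tubulin, which the widefield blurred into one blob. Half a micron is an ordinary separation.

Treat the pair as one centrosome and use the average of their heights, or the intensity-weighted center of a region enclosing both, which also works when you see only one dot. If your spot finder counts them separately, merge detections within about 1 µm so that each cell contributes one measurement.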